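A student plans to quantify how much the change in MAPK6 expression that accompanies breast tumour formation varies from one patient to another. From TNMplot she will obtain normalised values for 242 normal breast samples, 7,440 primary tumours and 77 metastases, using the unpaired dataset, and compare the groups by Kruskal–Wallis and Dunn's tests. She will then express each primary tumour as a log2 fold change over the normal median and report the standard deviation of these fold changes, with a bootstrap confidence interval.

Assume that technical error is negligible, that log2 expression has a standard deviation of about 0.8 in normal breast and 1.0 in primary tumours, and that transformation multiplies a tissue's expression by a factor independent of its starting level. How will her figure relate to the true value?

I can imagine her getting convincing group tests and a very tight interval while still reporting the wrong number, because neither checks what each tumour is divided by. A patient's real change is measured from her own normal tissue, whereas the student uses one median for everybody.

On the log2 scale, a tumour's value is that patient's baseline plus her change. Subtracting the normal median shifts all values equally and leaves their spread untouched, so the reported standard deviation will be 1.0. Baseline differences would be harmless if they were small, but at 0.8 they are not. Since baseline and change are independent, their variances add, and the variance of the change is 1.0 − 0.64 = 0.36. Its standard deviation is therefore 0.6.

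I expect her figure to be about 1.0 against a true 0.6, an overestimate of roughly two thirds, with 64% of her variance coming from pre-existing differences between people. The bootstrap interval, roughly 0.98 to 1.02, will sit tightly around the wrong quantity. She should use matched tumour and normal pairs, or report the square root of the difference in variances, bootstrapping both groups and stating the independence assumption.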